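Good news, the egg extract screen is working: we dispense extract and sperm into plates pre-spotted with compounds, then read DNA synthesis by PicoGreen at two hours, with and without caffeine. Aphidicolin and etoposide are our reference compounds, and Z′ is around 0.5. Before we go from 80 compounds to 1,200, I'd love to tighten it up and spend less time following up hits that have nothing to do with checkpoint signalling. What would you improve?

The biggest gain will come from ranking compounds by caffeine rescue and confirming with phospho-Chk1, since reduced PicoGreen signal alone also picks up intercalators and anything that disrupts nuclear assembly. A Z′ of 0.5 is workable, but calculate it for etoposide with versus without caffeine too, because that is the window you'll rely on.

Before scaling up, I'd make these changes:

- Pool and aliquot enough tested extract for the screen and retests. Dispense it cold, keep the sperm suspended, and stagger plates so that incubation times match.
- Try adding compounds about 30 minutes after the sperm, once nuclei have formed. Pre-spotted etoposide can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower Cdc7 binding, so even a caffeine-reversible effect may partly depend on poor assembly. This varies between labs, so compare both timings for nuclear size, checkpoint activation and Z′ before switching.
- Run a time course and read just as controls approach their plateau, often at 60 to 90 minutes. By two hours, delayed reactions may have caught up.
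- Define zero synthesis with geminin, since a full round of replication only doubles the input DNA. Stop with EDTA and digest with proteinase K so that chromatin packing doesn't affect staining.
- Keep caffeine pairs on the same plate, spread controls across it, seal well and hold DMSO constant at 1% or less.
- Use etoposide or low-dose aphidicolin at partial inhibition as the rescue control. High-dose aphidicolin blocks synthesis even with caffeine.

Rerun your 80 compounds on two days to check agreement and set thresholds, then screen in duplicate. Triage the hits with the cheapest tests first:

- Add compound to a completed, stopped reaction. A lower signal reveals dye interference.
- Run a dose response with and without caffeine. Include strong inhibitors that weren't rescued, since rescue may appear only at lower doses.
- Check nuclear assembly and import with Hoechst and a fluorescent NLS protein. If you keep pre-spotting, retest hits that give small nuclei by adding them at 30 minutes.
- Blot the survivors for phospho-Chk1, then confirm rescue by nucleotide incorporation using selective ATR and ATM inhibitors.

Expect many real hits to be ordinary DNA-damaging agents. If you also want checkpoint inhibitors, add an arm with etoposide in every well and look for compounds that restore synthesis as caffeine does, since your current design could miss them.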